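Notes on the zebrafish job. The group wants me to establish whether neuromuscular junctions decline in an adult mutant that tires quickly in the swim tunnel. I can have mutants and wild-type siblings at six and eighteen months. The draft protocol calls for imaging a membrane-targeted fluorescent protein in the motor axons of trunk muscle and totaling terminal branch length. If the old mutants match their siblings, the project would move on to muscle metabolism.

I should run a small pilot that scores synaptic markers alongside branch length before choosing a readout. A membrane label shows where an axon is, whatever the state of its synapses. On the flight muscles of female Drosophila from several flight-impaired mutants, nerve length holds or rises with age while the fraction of terminal swellings with synaptic markers falls. That may or may not carry over to fish, but if it does, our draft would send us off to metabolism with a synaptic defect overlooked.

1. I'll start with at least four fish of each genotype at each age, matched for sex and housing. I'll record swimming for each, so that I have function as its own measurement.
2. I'll label a presynaptic vesicle protein alongside the membrane reporter. The fly markers are Synapsin and postsynaptic dPak, but here I'll use anti-SV2, with fluorescent alpha-bungarotoxin ready for postsynaptic acetylcholine receptors. I'll work out staining conditions on young siblings and process all groups together.
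3. I'll image the same muscle region to the same depth with unchanged settings.
4. With the files coded, I'll trace branches and outline terminal sites using only the membrane channel. Choosing sites by SV2 would drop the negative ones from the count.
5. For each fish, I'll calculate 100 × SV2-positive sites / all sites, first trying a threshold taken from young siblings. Then I'll compare the mutants' change with age against the siblings' change, for both measures.

If SV2 falls further in mutants while length persists, markers become primary and I add the receptor label. If both fall beyond siblings, length is usable. If only length changes, I keep tracing and check receptors. Equal changes in siblings would point me toward ordinary aging, background or staining. If neither moves and swimming still fails, I examine receptors, muscle and physiology. I'll book the pilot fish now and hold the metabolism decision until they are scored.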